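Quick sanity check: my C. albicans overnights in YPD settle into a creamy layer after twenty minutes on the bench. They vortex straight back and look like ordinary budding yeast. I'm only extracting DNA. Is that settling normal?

Yes, that's completely normal. Yeast cells are large and dense enough to settle quickly once shaking stops, and a creamy layer that resuspends easily into budding cells is just what a healthy overnight looks like.

Vortex just before taking your aliquot so that each prep gets a similar number of cells, then pellet 1 to 1.5 mL and carry on with the extraction.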